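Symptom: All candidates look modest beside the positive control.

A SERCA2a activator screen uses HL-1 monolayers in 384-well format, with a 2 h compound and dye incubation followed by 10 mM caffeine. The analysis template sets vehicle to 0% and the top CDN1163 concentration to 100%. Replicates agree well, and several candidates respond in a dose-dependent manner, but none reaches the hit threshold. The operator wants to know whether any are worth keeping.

Likely cause: The 100% mark may include a second effect. Expect CDN1163 to increase both amplitude and half-decay with dose, the latter from several seconds to nearly a minute. Decay in caffeine depends chiefly on Na⁺/Ca²⁺ exchange, so this suggests impaired clearance, although the target is unconfirmed. It exaggerates area and late reads, and possibly peak height. Activators that leave clearance alone can then miss the threshold.

Check: Open the kinetic traces. For all wells, determine ΔF (peak minus baseline) and the time from peak to baseline + ΔF/2. If recovery is cut short, report a lower bound and record for two to three minutes next time. The slowing has not been characterized across dyes or incubation times, so yours may differ.

Fix: Change the template to 100 × ΔF / average same-plate vehicle ΔF, retaining CDN1163 solely for plate acceptance. A candidate near one and a half times vehicle with normal decay deserves follow-up. Exclude markedly slowed doses from ranking, taking twofold as an adjustable, unvalidated limit. Order the remainder by maximum response and, where a plateau exists, EC₅₀. Confirm them in an NADH-coupled ATPase assay.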